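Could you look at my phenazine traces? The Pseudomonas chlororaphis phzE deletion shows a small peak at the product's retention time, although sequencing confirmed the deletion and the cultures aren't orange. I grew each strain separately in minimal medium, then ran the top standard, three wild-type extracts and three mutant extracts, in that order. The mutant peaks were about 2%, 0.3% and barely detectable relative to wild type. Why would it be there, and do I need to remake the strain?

This looks like injection carryover, and I wouldn't remake the strain. Going by your numbers, the peak fades with each successive injection after the top standard and wild types, just as residue washing out of the needle or valve would. Real production should be similar across the three mutant cultures, and both the sequencing and the lack of orange color support a working deletion.

To check, inject solvent blanks until the trace is clean, then reinject the mutant extract that gave 2%. Follow that with a wild-type extract and two blanks. If the mutant is now clean and the blanks show a fading peak, you have your answer.

For future runs, put mutants first, run standards from low to high and add blanks after concentrated samples. Use a strong needle wash, such as 80% methanol or acetonitrile, extend the high-organic column wash and dilute the wild-type extracts. Stubborn carryover suggests a worn needle seat or rotor seal.

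If the peak persists in the mutant after clean blanks, extract a fresh culture with clean tubes alongside uninoculated medium, since transfer during extraction is the next likeliest cause. Compare any remaining peak with your standard by UV spectrum or LC-MS before calling it a phenazine.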